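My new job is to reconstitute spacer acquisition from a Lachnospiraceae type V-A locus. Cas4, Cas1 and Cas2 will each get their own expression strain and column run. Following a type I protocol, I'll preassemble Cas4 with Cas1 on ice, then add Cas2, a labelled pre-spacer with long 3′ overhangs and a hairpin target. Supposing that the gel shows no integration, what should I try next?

Before changing buffers, I should question the step I'm borrowing. Preassembly assumes that a partner which helps an enzyme in one system will help its relative in another. Related proteins needn't regulate each other alike, and if the partner inhibits, I'll have switched off the first reaction before supplying its substrate.

Here the first reaction is trimming by Cas4, and the partner is Cas1. With separately purified Francisella type V-A proteins, Cas1 stops Cas4 from cutting, and simultaneous mixing gives no detectable integration. Whether it alters Cas4 or shields the DNA is unsettled. For my organism this is only a suspicion, but ignoring it could make me write off a functional locus.

So I'll compare Cas4 cleavage with and without Cas1, using DTT and overhangs that carry the PAM complement. Cutting that disappears when Cas1 is added would indicate inhibition. Cutting that needs Cas1 would tell me to keep them together.

I'll also run both orders side by side. For the staged version, I'll start from the Francisella conditions: 10 nM pre-spacer with 5 µM Cas4 alone for 30 minutes at 18 °C, titrated so that shortened DNA survives. Then I'll add 1 µM Cas1, 5–10 µM Cas2 and target for 30 minutes at 30 °C.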